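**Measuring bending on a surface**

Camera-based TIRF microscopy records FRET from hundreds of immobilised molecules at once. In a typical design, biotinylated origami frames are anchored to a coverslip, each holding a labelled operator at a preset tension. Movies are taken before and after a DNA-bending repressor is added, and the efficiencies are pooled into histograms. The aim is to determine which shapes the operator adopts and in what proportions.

Most people begin by assigning every new peak to a bent shape. Yet intermediate FRET can arise from protein and origami being together, which a before-and-after comparison cannot distinguish from bending. First image the same labelled operator, tethered without its frame, with repressor present. A middle population absent there, but persistent on frames across sequences, proteins and tensions including zero, should be fitted as a fixed-area Gaussian and excluded from state occupancies. One that appears without the frame, or changes systematically, needs further study. Position alone never decides the matter.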